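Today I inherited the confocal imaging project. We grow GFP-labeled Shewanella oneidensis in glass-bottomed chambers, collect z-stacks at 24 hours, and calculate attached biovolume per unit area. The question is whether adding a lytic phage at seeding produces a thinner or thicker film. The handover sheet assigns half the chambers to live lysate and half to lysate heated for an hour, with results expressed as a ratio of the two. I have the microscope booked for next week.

That ratio cannot answer the question alone. Heated lysate can stimulate biofilm, and a microscope will register extra attached cells just as a stain would. With a thickened reference film, a real increase could disappear and a modest loss could look impressive. The essential change is to add chambers that receive only medium.

First, I will seed all chambers from one culture and divide them among live lysate (P), heated lysate at the same dilution (H), and plain medium (U). All additions will have equal volume and timing.

Second, I will sample the liquid for OD600 at 24 hours, rinse consistently, and image preselected positions with fixed settings. A cell-free chamber will give me the background.

Third, I will correct for background and apply one segmentation rule throughout. I will average fields within chambers, then chambers within groups, and repeat the experiment with independent cultures.

Fourth, I will work out two effects for each run: 100 × (P − U) / U for live lysate and 100 × (H − U) / U for heated lysate. Both belong in the figure.

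Fifth, I will look at H/U, since the handover ratio equals P/U divided by this factor. Other groups' findings point in different directions, and the cause of the stimulation is unknown, so I have to measure it on our glass with our stock. Only a value near one would make the original baseline acceptable.

Finally, if live lysate thickens the film, I will check whether OD600 fell and stain for dead cells and extracellular DNA before suspecting failed infection.

I can keep P versus H as a secondary test of whether heating changes what the lysate does, though it does not cleanly isolate infection. If we later need to distinguish particles from debris, I will add purified phage or phage-free lysate.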